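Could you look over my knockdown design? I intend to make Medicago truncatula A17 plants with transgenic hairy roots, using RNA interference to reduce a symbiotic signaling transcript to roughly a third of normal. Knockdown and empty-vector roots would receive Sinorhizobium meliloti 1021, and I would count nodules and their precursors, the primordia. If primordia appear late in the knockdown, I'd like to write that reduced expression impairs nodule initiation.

Add Sinorhizobium medicae WSM419 before naming a stage. In M. truncatula, the partial-function mutant nsp2-3 starts nodulating late with 1021 but has no visible early lag with WSM419, although infection and nodule defects remain. Wild-type timing looks alike with both. Whether knockdowns behave this way is unsettled, but if yours does, you would present one pairing's delay as a general initiation defect.

1. Prepare twice as many plants, making four groups: knockdown and empty vector, each with 1021 or WSM419.

2. Confirm that silencing is comparable in the two knockdown groups, so that unequal silencing cannot pass for a strain effect.

3. Apply each strain separately at an optical density (OD600) of 0.1 under low nitrogen. Ordinary seedlings are inoculated at five days old, but yours must first establish transgenic roots, so match their ages across groups.

4. On days 4 and 10 after inoculation, examine transformed roots under a microscope, record their stage, and count primordia and nodules.

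5. Compare knockdown with empty vector within each strain. If the gap differs, report both outcomes as strain-dependent. Otherwise, report the early phenotype for these two strains.

6. Continue to day 18 or later, noting nodule shape and color. This separates a delay from a block and catches late defects.

"Do we actually know why the bacterium makes a difference to that mutant?"

The cause isn't settled. Strain 1021 is a poorer partner for A17, and that mismatch might affect early signaling. Alternatively, some unrelated property of WSM419 might conceal a real early defect. Both explanations call for the same experiment, so order WSM419 and transform enough plants for all four groups.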